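**Confirming that a knock-in replaced the normal sequence**

A mouse knock-in made by homologous recombination in ES cells can give correct 5′, 3′ and internal Southern fragments and a mixed sequencing peak while keeping a normal copy beside the mutant one. Trusting those checks would leave you miscounting normal copies and mistyping homozygotes as heterozygotes.

In a Mek1 Y130C line, the normal sequence persists because the targeted chromosome carries a tandem duplication of about 60 kb, far larger than the diagnostic fragments. Those fragments report only local structure, and heterozygotes are expected to show normal sequence anyway. This allele makes both normal and mutant protein, yet its total output in kidney matches one normal allele.

Unequal crossing over during targeting is the likely origin, although the duplication could have arisen earlier or later, so test the final line and not only the ES clone. How often this happens, including at other loci or with CRISPR, is not established, but checking is cheap, so do it for any knock-in.

Routine genotyping is still enough to identify carriers. The usual checks also reveal a retained copy when no second chromosome masks it, as with an X-linked gene in males of the final line.

Otherwise, using primers that amplify both versions, sequence across the mutation in a known homozygote, or in an animal carrying the knock-in opposite a null that cannot amplify. Clean replacement leaves only mutant sequence, and no further test for a retained normal copy is needed. Homozygotes with a retained copy keep the normal band, so if none seem to appear, measure dosage before inferring lethality.

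If you have only heterozygotes, measure the mutated exon by quantitative or digital PCR, detecting both versions, against a reference on another autosome. Copy number is 2 × (target/reference in the carrier) ÷ (target/reference in wild type). A clean heterozygote has two copies, a 1:1 normal-to-mutant ratio and a normal Southern band half as strong as in equally loaded wild-type DNA. A retained normal copy gives three copies, a 2:1 ratio and a full-strength band.

If an abnormal result repeats on fresh DNA, use another clone or characterize the allele. One way is to sequence a homozygote's genome, locate the mutant copy by pulsed-field Southern blotting with a rare site in the engineered copy, and identify the products by cDNA sequencing and targeted mass spectrometry. Look for other duplicated genes, including intronic ones, that could confound phenotypes.

Before claiming replacement, show that the normal sequence disappears in homozygotes or opposite a null, or that heterozygotes carry exactly two copies.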